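A signal that depends on an extra step can stay silent while plenty happens. Plant biologists track one membrane lipid with a fluorescent sensor that must move to it. In roots, the lipid can rise enormously while the sensor stays put, possibly crowded out by native proteins, so good lines get discarded.

Gene engineers, meanwhile, look for broken ribosomal RNA to detect bystander damage by Cas13d enzymes. An enzyme can spare that RNA, perhaps preferring others, and still disrupt many genes. Both groups mistake one missing consequence for inactivity.

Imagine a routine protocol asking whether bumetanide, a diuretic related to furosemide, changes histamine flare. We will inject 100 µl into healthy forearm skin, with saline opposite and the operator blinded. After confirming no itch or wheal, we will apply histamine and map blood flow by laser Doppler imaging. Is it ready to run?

Itch and wheal are our sensor and our broken RNA. They need perception and leakage, which dilation doesn't, so an unnoticed flush could pass for sensitisation.

With furosemide, flare can appear without either sign, possibly through direct vascular action. Saline gives about 3 cm², and 1 mg of drug can add 3–4 cm². Reports are mixed, and for bumetanide this is only grounds to check. Before running, add bumetanide-only and saline-only sites. Scan at baseline and every minute for ten minutes, and account for their difference before interpreting any change in histamine flare.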